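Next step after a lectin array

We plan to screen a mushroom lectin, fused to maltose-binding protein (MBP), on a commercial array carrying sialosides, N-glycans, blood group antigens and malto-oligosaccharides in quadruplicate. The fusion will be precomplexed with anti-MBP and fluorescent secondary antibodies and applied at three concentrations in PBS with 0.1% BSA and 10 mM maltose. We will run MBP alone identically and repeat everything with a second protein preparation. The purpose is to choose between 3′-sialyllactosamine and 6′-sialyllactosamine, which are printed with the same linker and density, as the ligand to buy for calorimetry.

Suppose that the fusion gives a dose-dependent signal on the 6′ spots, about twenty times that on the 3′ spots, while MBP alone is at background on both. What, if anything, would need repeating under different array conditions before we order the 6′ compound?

A twentyfold, dose-dependent preference between two glycans printed with the same linker and density is strong evidence for choosing between them. They contain the same sugars and carry the same charge, so general stickiness or attraction to sialic acid's carboxylate is a poor explanation. MBP alone is at background with the same antibodies, which makes binding by the tag or detection reagents very unlikely. Your quadruplicates and second preparation already cover a bad spot or an odd batch.

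The ingredient that deserves a thought is the 10 mM maltose. It has a real job here, keeping MBP off the printed malto-oligosaccharides, but it is also a free sugar that your lectin might bind. If it competed at the lectin's binding site, however, it would weaken the apparent affinity for both sialosides by the same factor, so I would not expect it to reverse their order. To manufacture this preference, it would have to do something like selectively block a separate site that favours the 3′ compound, and nothing you describe suggests that. Maltose could hide binding to glucose-containing glycans, which would matter if you were claiming a complete specificity profile, but it has little bearing on this purchase.

Precomplexing with antibodies makes the lectin multivalent, and that can turn a modest affinity difference into a large signal difference. You therefore should not expect the dissociation constants to differ exactly twentyfold, and binding in solution may be much weaker than the bright spots suggest. But the same complexes see both glycans at the same density, so avidity should amplify the existing preference. Likewise, a linker can influence presentation, but you have matched it, and the structural difference lies at the far end of the glycan. How tightly the free sugar binds is the question the calorimetry will answer, and another array would not settle it.

I would be quite confident that 6′-sialyllactosamine is the better choice. Nothing needs repeating under different array conditions, so go ahead and order it.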